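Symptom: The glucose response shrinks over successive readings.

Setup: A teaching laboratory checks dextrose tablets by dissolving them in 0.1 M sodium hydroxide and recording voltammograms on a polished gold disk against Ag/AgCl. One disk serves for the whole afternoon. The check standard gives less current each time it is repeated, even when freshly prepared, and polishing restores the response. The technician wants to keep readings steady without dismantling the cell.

A result taken straight from the opening calibration would understate the glucose in the later tablets, because the disk has lost sensitivity. Recovery after polishing points to a fouled surface.

Before choosing a cleaning potential, identify the metal that oxidizes the sugar. Positive holds can make matters worse on Pt/Ni sensors in neutral solution, where platinum supplies hydroxide and nickel reacts with glucose. Gluconate probably stays bound to the oxidized nickel, so those sensors call for about −0.2 V for 60 s.

This disk is plain gold, which oxidizes glucose itself. There is no nickel to retain the product, so ordinary anodic cleaning is appropriate.

1. After each reading, step briefly into the gold oxide region seen in your blank voltammogram to remove adsorbed material.
2. Step below the oxide reduction peak to restore bare gold.
3. Keep the timing identical for standards and samples, and recalibrate.
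4. Confirm that the blank and repeated check standards are steady, then measure the affected tablets again.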